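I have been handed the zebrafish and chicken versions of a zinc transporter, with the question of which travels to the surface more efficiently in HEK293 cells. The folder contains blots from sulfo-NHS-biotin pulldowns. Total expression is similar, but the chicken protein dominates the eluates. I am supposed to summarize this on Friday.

A quick verdict for chicken could mistake better labeling for better delivery. The reagent needs accessible extracellular lysines, and orthologs can differ there. I will model each construct, ignoring lysines that are buried, salt-bridged or against the membrane, and test whether each species' known surface version labels well above its ER-retained counterpart. If either fails, I will compare both by confocal imaging with a plasma membrane marker, calculating the share of above-threshold marker intensity that overlaps above-threshold transporter. I will report a large difference only if plasma membrane fractionation, judged against retained controls, agrees.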